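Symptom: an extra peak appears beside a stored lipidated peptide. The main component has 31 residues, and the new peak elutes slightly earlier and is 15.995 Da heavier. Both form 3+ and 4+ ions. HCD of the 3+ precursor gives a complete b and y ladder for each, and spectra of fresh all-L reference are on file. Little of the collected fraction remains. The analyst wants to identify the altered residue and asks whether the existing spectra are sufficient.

Use the existing 3+ spectra and locate the change by fragment mass.

Precursor charge becomes a particular concern when locating a D-residue. Inversion changes no masses, so the site must be inferred from intensity gains in doubly charged y ions, and a 3+ precursor can give a full ladder while missing gains that appear from 4+. Here the product is heavier by 15.995 Da, the mass of one oxygen atom. Fragments containing the altered residue carry that extra mass, so a complete ladder is exactly the evidence needed.

1. Confirm the precursor assignment. At 3+, the difference from the parent should be about 5.332 in m/z. Check that the monoisotopic peak was chosen correctly.

2. Calculate the b and y ions for the parent, both with and without the added oxygen. Match within 10 ppm, keeping charges separate. Singly charged fragments move by 15.995 in m/z and doubly charged fragments by 7.997.

3. Follow the b series from the N-terminus. If b(k − 1) is unshifted and b(k) is shifted, the oxygen is on residue k.

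4. Check from the other end. For the same site, y(31 − k) should be unshifted and y(32 − k) shifted.

5. Check that the assignment makes chemical sense. Methionine and tryptophan are common sites. A neutral loss of about 64 Da from shifted fragments supports methionine sulfoxide.

6. Inspect the reference spectra to make sure that the deciding peaks are not background or other fragments of the parent. The separate retention time already argues against oxidation in the ion source.

7. Report the residue together with the ions that bracket it. If shifted and unshifted versions of the same fragments persist over a stretch, consider coeluting products oxidised at different sites and improve the separation.

When both series agree, the assignment is finished. There is no need to spend the remaining fraction on a charge comparison or replicate intensity measurements.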